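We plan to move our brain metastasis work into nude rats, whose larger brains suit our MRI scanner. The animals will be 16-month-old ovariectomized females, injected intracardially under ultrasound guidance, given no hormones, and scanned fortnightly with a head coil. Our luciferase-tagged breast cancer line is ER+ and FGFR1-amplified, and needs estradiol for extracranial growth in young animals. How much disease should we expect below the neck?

Best answer: Your only basis for a forecast comes from animals at another stage of life. When cells need a supplement, that shows what one host fails to provide, and a physiologically different host may not impose the same limit.

Going by young animals, you would predict almost nothing below the neck. If that is too low, a head coil won't warn you, and you could lose rats to unseen tumors before their brain lesions become measurable.

There is a specific reason to suspect this. In NSG mice over a year old, similar cells can grow outside the brain in most or all animals without estradiol, as well as inside it, and removing the ovaries makes little difference. Estrogen dependence in young hosts is therefore not a fixed trait of a line. The explanation is unknown and the evidence comes mainly from one line, so I can't say that rats will follow suit.

Run a small pilot in ovariectomized rats of your intended age, alongside young ovariectomized rats with and without estradiol. Follow head and body bioluminescence separately for several months, looking for a sustained rise above a tumor-free rat's background, and examine the organs ex vivo. Until that gives you rates of your own, write the humane endpoints and animal budget on the assumption of substantial systemic disease.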